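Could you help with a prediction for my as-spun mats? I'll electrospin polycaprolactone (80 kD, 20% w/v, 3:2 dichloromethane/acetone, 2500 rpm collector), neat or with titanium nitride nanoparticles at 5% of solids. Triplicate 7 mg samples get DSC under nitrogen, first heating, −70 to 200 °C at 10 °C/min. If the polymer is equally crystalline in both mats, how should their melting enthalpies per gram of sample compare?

Only the polycaprolactone melts in this range, at around 60 °C. Titanium nitride adds mass without contributing to the peak, so enthalpy per gram of sample equals the polymer mass fraction times its crystallinity times the enthalpy of fully crystalline polymer, about 139 J/g.

First heating does carry the history of spinning, but that is the as-spun state you want to measure, and any effect on the amount of crystal is already covered by your assumption of equal crystallinity. Leftover solvent would need to differ between mats by a few percent of their mass to rival the filler's effect, which is unlikely with such volatile solvents and fine fibres.

The filled mat should therefore give 0.95 times the neat mat's melting enthalpy, or 5% less per gram of sample. At an illustrative 50% crystallinity, that is roughly 66 against 70 J/g, and dividing the filled value by 0.95 should make the two agree within replicate scatter.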